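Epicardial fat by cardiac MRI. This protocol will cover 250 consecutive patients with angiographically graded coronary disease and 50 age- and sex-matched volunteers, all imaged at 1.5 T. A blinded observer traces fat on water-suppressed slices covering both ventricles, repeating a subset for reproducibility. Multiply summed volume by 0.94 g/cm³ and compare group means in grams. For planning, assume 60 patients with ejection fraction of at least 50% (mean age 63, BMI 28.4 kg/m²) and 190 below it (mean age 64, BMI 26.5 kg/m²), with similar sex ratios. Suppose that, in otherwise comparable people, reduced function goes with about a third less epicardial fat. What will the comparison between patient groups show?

Your patient groups are similar in age and sex, but the reduced-function group is leaner, and epicardial fat tracks general adiposity. Comparing grams will therefore mix some difference in obesity with the association you want. The BMI gap is 1.9 kg/m², or about 7%. Allowing roughly 3 to 5% more epicardial fat per BMI unit, that would account for about 6 to 10% less fat. To produce a one-third deficit by itself, the dependence would need to be around 20% per unit, which is implausibly steep. Fluid retention could conceal some additional leanness in patients with heart failure, but is unlikely to bridge that gap. The imbalance should modestly enlarge the difference you have assumed.

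The other error that might not cancel comes from heart shape. Poorly functioning ventricles are often dilated, spreading fat into a thinner layer that is harder to trace, and repeat tracing would not reveal a consistent bias. However, much of the fat lies in the atrioventricular and interventricular grooves, where it remains visible, and summing slices through both ventricles accounts for heart size far better than a single thickness measurement. I would expect a small error relative to a third of the total. The density factor is common to both groups and leaves their ratio unchanged.

Expect clearly less epicardial fat in patients with ejection fraction below 50%, by about a third or a little more, roughly 35 to 40% in the unadjusted means. For illustration, if the preserved-function group averaged 70 g, the reduced-function group would average around 42 to 46 g. With 60 and 190 patients, that should be readily detected. Keep the planned comparison in grams and report a BMI-adjusted estimate alongside it, which should bring the deficit back to about a third. This will establish an association with reduced function, without showing which came first.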